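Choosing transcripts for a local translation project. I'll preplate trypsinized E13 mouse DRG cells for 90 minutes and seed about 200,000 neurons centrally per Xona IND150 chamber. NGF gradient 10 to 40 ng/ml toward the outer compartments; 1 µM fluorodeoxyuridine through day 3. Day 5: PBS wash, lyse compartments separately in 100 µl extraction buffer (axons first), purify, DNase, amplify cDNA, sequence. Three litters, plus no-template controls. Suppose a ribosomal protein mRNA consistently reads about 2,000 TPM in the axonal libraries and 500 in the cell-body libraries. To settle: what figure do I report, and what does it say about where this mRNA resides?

If this candidate later proved misleading despite agreeing litters and clean blanks, I would look first for cell-body material entering the axonal compartment, which neither control detects. A few somata can rival the RNA of many axons. However, the microgrooves largely exclude them, and you lyse the axons first. More decisively, contamination at 500 TPM pulls the axonal value toward 500 and cannot raise it to 2,000. Migrating glia would need to supply much of the library and express this transcript above 2,000 TPM. Preplating and fluorodeoxyuridine make that unlikely, and you can check Sox10 in your reads.

The other unseen step is amplification from very unequal inputs, which could favour short transcripts like this one in the axonal libraries. That may shift the ratio, but it would need a consistent fourfold differential bias to erase it. Real enrichment is likelier, since ribosomal protein mRNAs are well-established axonal residents. Diluting cell-body RNA to the axonal input would measure any bias.

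Report a fourfold relative enrichment in axons, or a log2 ratio of 2, with both TPM values. This means the transcript makes up about 0.2% of the axonal mRNA pool and 0.05% of the cell-body pool. Because the cell-body pool is far larger, most copies almost certainly still reside there. As a rough illustration, if axons held 1% of the culture's mRNA, they would contain about 4% of this transcript. It is a reasonable candidate for your project, with local translation still to be tested.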